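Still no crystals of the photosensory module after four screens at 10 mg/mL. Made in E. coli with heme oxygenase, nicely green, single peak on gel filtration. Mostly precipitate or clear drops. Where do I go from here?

I'd first check that the sample is uniform in chromophore loading and photostate, then change the construct if it is. A green, single peak can still contain mostly apoprotein and a mixture of light and dark conformations.

In order, I would try the following.

- Compare the ratio of chromophore absorbance to A280 with published values for close relatives, or use denaturing intact-protein LC-MS, where covalently bound biliverdin adds about 583 Da. If loading is low, add up to a tenfold molar excess of biliverdin, assuming that is your chromophore, incubate overnight in the cold, repeat gel filtration and remeasure. If it stays low, test expression with tenfold less inducer, since strong induction may make protein faster than the cells supply biliverdin.

- Dark-adapt the protein or drive it to its resting state, confirming by spectrum. Set trays under dim green light, wrap them in foil and inspect through a green filter.

- Reread your existing drops. A mix of clear and precipitated drops suggests 10 mg/mL is reasonable. Repeat clear conditions at 20 mg/mL and heavily precipitated ones at 5, at both 4 and 20 °C. Use fresh protein in a light buffer, such as 10 mM Tris with 50 mM NaCl, if it stays soluble.

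- Crush any spherulites or crystalline-looking precipitate and microseed into the same screens, which often produces hits where nucleation was limiting.

Start cloning in parallel, because new boundaries usually pay off better than a fifth screen. Remove the tag and make four to six variants with trimmed ends, guided by AlphaFold, homologous structures and limited proteolysis. Keep the chromophore-binding cysteine, which lies very near the N terminus in bacteriophytochromes. If yours is a PAS-GAF-PHY module, include PAS-GAF alone. It often crystallises more readily, although you lose the PHY tongue and usually normal photoconversion.

If those fail, try surface entropy reduction mutations or two or three homologues. Cryo-EM is also worth considering if you have a dimer of roughly 100 kDa or more.

Keep the old trays and check them for a few months. Holoprotein crystals should be green, which makes even tiny ones easy to distinguish from salt. Test pale ones too, since apoprotein can crystallise from a partly loaded prep.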